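Infrared spectroscopy is used to estimate how much polymer has been grafted onto dissolved cellulose. When the recipe includes a crosslinker, however, separate polymer particles can form, become trapped as the cellulose is precipitated, and register as graft. They must be spun and filtered out beforehand.

Microscopists meet a similar difficulty when mapping unpolymerized actin with fluorescent DNase I. The probe also binds filament ends and mitochondria, whose share is judged from sister cells washed free of soluble actin. Both signals have several sources but are credited to one.

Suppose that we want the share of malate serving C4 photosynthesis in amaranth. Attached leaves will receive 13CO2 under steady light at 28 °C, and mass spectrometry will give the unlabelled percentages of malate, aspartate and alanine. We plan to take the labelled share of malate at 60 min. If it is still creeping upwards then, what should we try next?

This estimate counts everything that gains label, and a longer wait gives unrelated processes more time to contribute. Photosynthetic malate, which labels in seconds, corresponds to the graft or the free actin. Other malate, probably labelling over minutes, corresponds to the particles or the extra binding sites. Extending the pulse could therefore exaggerate the pool further, and even a perfect plateau would be only an upper bound. No filter or wash can sort malate in an extract, so we must separate by speed.

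Try a shorter pulse, using aspartate as a clock, since it comes from the same oxaloacetate and in C4 grasses is nearly all photosynthetic. Quench replicates at 0, 5, 10, 15 and 20 s. Regress percent unlabelled malate on percent unlabelled aspartate, one point per sample, and subtract the intercept from 100. An intercept of 88 would mean 12% active, provided that both label at similar rates.

Results in maize are mixed, and in amaranth the bias is only a suspicion. Confirm that unlabelled aspartate falls in one phase towards zero, then compare the early and late estimates from the same time course.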